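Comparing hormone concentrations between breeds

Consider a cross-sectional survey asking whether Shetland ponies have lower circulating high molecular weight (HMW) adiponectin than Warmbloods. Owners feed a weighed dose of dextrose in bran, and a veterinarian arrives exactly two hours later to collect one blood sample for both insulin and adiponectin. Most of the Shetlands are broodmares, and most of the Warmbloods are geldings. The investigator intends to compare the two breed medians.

Identical timing does not make this comparison fair. Each result combines the animal's resting concentration with its response to the dextrose, which typically adds some 20–50% to the HMW fraction while leaving total adiponectin apparently unchanged. The increase tends to be greater in ponies, lighter animals and mares. All three describe the Shetland group, so a real resting deficit could shrink or disappear.

The remedy is an earlier visit. Keep every animal off hay and concentrates for three hours or more, and collect blood for HMW adiponectin, insulin and glucose just before the dextrose is fed. Collect again two hours afterwards for insulin and glucose. Compare breeds using the first adiponectin value, allowing for sex as usual.

A completed survey cannot be rescued by deducting a standard percentage, because some animals rise sharply and others not at all. Including insulin as a covariate is also unlikely to help. Either revisit the animals at rest, or state that resting breed differences cannot be distinguished from differing responses to the meal.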